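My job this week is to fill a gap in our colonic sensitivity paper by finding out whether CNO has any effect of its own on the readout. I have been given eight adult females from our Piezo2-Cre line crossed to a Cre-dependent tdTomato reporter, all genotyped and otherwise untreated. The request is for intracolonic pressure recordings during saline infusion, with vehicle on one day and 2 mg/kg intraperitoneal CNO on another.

The breathing crisis that CNO can cause in Piezo2-Cre females depends on their expressing hM3Dq throughout that lineage. In those animals, smaller doses and intrathecal injections have offered no safe, effective option, and I would have to start over with the receptor confined to colonic afferents. My mice express only tdTomato. They have no designer receptor for the drug to activate, so the ordinary protocol is right.

I will habituate them to the rig and randomly assign four to receive CNO first and four to receive vehicle first. On each day I will record a baseline, inject, observe them as usual and record again an hour later, keeping the infusion rate and catheter depth constant. The sessions will be several days apart.

With the traces coded, I will calculate the change in amplitude for each session and compare CNO with vehicle within each mouse. Some CNO converts to clozapine, so an effect is possible and the control is worth doing. I will report the paired difference with its confidence interval.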